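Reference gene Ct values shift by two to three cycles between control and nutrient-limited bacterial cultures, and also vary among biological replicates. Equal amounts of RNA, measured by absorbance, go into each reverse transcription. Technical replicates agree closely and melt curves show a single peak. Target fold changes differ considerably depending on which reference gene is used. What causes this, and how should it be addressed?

Most likely your reference genes are themselves responding to nutrient limitation. Many housekeeping transcripts track growth rate, and each changes differently, which is why your fold changes depend on the reference. Equal absorbance mainly means equal rRNA, so it does not guarantee equal mRNA.

These are the causes to address, likeliest first:

1. The references are regulated. Screen six to eight candidates from different pathways, such as gyrA, gyrB, recA, rho, rpoD and secA, across all conditions, using RNA-seq data to choose if available. Rank them with geNorm or NormFinder and use the geometric mean of the best three. Avoid ribosomal protein genes, which fall sharply during starvation.
2. Cultures differ at harvest, which would explain the biological scatter. Standardise the preculture, starting density and time since limitation began. Sample straight into RNAprotect or cold phenol and ethanol stop solution, because bacterial mRNAs turn over in minutes.
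3. RNA input or quality differs. Absorbance also counts DNA and degraded RNA, and starved cells often degrade their ribosomes. Treat with DNase, quantify with an RNA-specific dye, check integrity and run no-RT controls.
4. Carryover inhibits the reactions, especially when dilute preps need larger volumes. Clean up the RNA or use less, and confirm primer efficiencies of 90 to 110%.

The quickest way to separate these is to add an equal amount of a foreign RNA to each existing sample before reverse transcription, then run it alongside your references. If the spike shifts, suspect inhibition. If it holds steady while the references move by different amounts, they are regulated. If the references all move together, suspect RNA input, integrity or a global drop in mRNA.

If nothing proves stable, add the spike at lysis in proportion to cell number and report expression per cell, using at least four biological replicates. Until then, treat your fold changes as provisional, since two to three cycles in the reference introduces a fourfold to eightfold shift.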